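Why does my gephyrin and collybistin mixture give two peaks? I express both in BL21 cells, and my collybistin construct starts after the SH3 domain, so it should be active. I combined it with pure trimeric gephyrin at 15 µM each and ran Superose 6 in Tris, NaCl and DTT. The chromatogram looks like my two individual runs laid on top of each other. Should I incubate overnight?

Change the ingredients first. Even without SH3, collybistin does not stay on plain trimers through a column, probably because their E domains rarely dimerize. Go back to your preparative run and collect the gephyrin near 1.2 MDa, which is easily mistaken for junk. Alternatively, supplement your trimers with Folch I brain lipids dissolved in 1% dodecyl maltoside. For the best yield, use that larger gephyrin and lipid together. Mix proteins and lipid at roughly 17 µM each, chill for 30 minutes, centrifuge, and run with 0.01% detergent. Expect complex in the void, and check each protein alone with lipid.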